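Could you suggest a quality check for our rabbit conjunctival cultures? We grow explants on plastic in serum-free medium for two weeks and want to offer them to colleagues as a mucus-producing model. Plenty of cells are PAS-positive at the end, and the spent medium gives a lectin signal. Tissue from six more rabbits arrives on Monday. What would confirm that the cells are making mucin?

Freeze some fresh epithelium from each rabbit on Monday as your reference. Staining and release can outlast detectable MUC5AC mRNA and nearly all full-size protein, possibly through leftover stores.

Harvest outgrowths, without explants, on days 7 and 14. Compare them with the fresh cells by MUC5AC RT-qPCR and by blotting for the high-molecular-weight smear. Assay lysate and medium mucin separately, per total cell protein, using equal collection times. Accept cultures only if transcript and smear remain clear and all four measures hold up. This rests on limited human evidence, so set rabbit tolerances from sister cultures.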